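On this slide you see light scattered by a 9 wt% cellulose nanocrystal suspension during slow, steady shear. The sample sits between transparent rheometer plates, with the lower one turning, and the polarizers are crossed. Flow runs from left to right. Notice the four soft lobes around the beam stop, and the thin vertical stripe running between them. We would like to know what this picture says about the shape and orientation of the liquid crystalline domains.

You know that objects stretched horizontally scatter vertically, so you will want to blame elongated domains. But the glass and optics can draw that stripe themselves, crossed polarizers notwithstanding.

So take the sample out, leave the optical settings alone, and record an image. Turn the lower plate and record another, continuing around the circle. Why several? Each turn puts different glass in the beam, and one picture can miss the offending patch. If the stripe appears and cleaning does not remove it, mask the same sectors in every image. Only then analyze intensity against azimuth.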